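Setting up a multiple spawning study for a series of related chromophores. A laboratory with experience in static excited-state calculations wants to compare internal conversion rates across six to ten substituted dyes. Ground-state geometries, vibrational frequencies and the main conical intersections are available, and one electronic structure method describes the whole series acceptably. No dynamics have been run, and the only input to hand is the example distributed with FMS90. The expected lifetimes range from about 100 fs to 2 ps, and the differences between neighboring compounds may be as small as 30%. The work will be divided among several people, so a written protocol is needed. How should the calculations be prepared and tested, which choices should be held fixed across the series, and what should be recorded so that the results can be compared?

Converge one protocol on two or three pilot dyes, freeze it, and spend most of the budget on initial conditions. For roughly exponential decay, the relative lifetime error is about one over the square root of their number. Around 120 per dye puts a 30% difference at two standard errors, and about 250 detects it reliably.

Treat the distributed example as a syntax template only, and prepare as follows.

- Choose the expected fastest, slowest and most heavily substituted dyes, with 10 to 20 Wigner samples each. Check soft torsions and methyl rotations, which harmonic sampling distorts.
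- Start with steps of 20 atomic units, reduced to 5 in coupling regions. Set the spawning threshold above the background seen in trial trajectories, low enough to catch every significant peak.
- Set the overlap limit, omax, between 0.4 and 0.6. FMS90 uses it as both a child's minimum overlap with its parent and its maximum overlap with existing functions, so either extreme can reject useful spawns and lengthen lifetimes.
- Using identical samples, halve the step, spawning threshold and minimum spawning population separately, and vary omax within that range. Aim for lifetime changes below 10%, adding samples if needed.
- Inspect rejected spawns and whether the trajectory cap is reached, because missed transfer leaves norm and energy looking healthy.

Hold fixed the code build, electronic method, basis set, active space character and state averaging where relevant, environment, sampling, excitation rule, Gaussian widths, thresholds and fitting model. Duration can vary, ideally covering three lifetimes. Check every dye's coupling peaks against the common threshold.

For each run, archive inputs, seed, initial geometry and momenta, populations, spawn logs, conservation errors and termination reason. Agree beforehand how to handle failures, since discarding crashes near intersections biases rates. Use one analysis script, report decay channels, and bootstrap lifetime ratios over initial conditions rather than spawned functions.

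Have everyone reproduce one reference run, then split each dye among people so that operator differences cannot mimic substituent effects. Begin with 50 samples each and extend the close comparisons. If the picosecond dyes are unaffordable, use decoherence-corrected surface hopping throughout, with spawning checks on the pilots.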